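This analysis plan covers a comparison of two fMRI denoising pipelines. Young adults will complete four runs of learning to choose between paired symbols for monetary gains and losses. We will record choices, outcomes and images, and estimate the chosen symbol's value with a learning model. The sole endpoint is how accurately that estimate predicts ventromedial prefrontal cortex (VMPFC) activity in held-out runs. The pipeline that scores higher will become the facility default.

Chosen value and confidence rise together as people learn, so a value regressor also picks up activity related to confidence. In young adults who rate their confidence while learning from monetary gains and losses, the ratings predict VMPFC activity during option viewing better than fitted value does. A study claiming that the region represents value beyond confidence must therefore collect ratings and enter both variables in one regression.

Our endpoint is prediction accuracy. The same regressor will be applied to the same scans under both pipelines, and its predictions count equally whether the activity reflects value, confidence or both. We will use the standard value-only analysis, without ratings.

1. We will define one VMPFC mask from an independent atlas before examining the images.
2. We will process every run through both pipelines, keeping alignment and smoothing identical.
3. For each participant, we will hold out one run and fit the learning model to choices from the other three. The chosen option updates by Q ← Q + α(R − Q), where R is the outcome and α is the learning rate. A softmax rule converts values into choice probabilities.
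4. We will use those parameters to generate chosen values for all four runs, and z-score the values within each run.
5. We will let chosen value modulate the option-viewing regressor, include response and feedback events, and convolve the regressors with a haemodynamic response function.
6. We will estimate coefficients on the training runs and predict the mask's mean time course in the held-out run. The score will be the variance explained beyond an otherwise identical model without chosen value.
7. We will rotate the held-out run, average each participant's four scores, and compare pipelines with a paired t-test.

We will report the scores as predictive accuracy and adopt the pipeline with the higher mean.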